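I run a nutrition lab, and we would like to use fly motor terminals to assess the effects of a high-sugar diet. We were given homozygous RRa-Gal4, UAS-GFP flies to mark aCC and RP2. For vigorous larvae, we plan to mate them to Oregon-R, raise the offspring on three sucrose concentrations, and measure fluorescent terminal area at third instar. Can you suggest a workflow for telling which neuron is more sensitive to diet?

Drop the Oregon-R cross and put larvae from the homozygous stock on every diet. Outcrossing leaves one driver-GFP chromosome, and by third instar that typically marks only aCC on muscle 1. With two, you should also see RP2 on muscles 2, 9 and 10. Your hybrids would probably give you only half of the comparison.

Evidence for this is qualitative, and laboratories do not all agree. Begin by staining a small batch from each diet for GFP and HRP, which outlines terminals independently of the driver. Use your planned temperature, locate RP2 behind aCC in the nerve cord, and tally how often each muscle has a green terminal. Missing GFP alone is not evidence that sugar destroyed a terminal.

For the main experiment, measure only arbors you can trace to either cell, since other neurons share these muscles. If you need the Oregon-R background, backcross the chromosome into it and make it homozygous again. Never compare homozygotes on control food with hybrids on sugar, because gene dosage could masquerade as a dietary effect.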